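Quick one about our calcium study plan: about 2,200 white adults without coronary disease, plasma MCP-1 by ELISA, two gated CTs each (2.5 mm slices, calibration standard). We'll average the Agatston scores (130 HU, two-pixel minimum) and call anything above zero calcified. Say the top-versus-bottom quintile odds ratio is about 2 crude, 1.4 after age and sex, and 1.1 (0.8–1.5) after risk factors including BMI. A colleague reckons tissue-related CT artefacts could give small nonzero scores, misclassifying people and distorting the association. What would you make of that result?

Agatston scoring counts any qualifying speck above 130 HU, so noise can give small positive scores, particularly in heavier people, and averaging two scans won't remove them. But size-related errors would tend to inflate the crude association, and you adjust for BMI. Errors unrelated to MCP-1 would dilute it somewhat, yet the same scoring detects an odds ratio of 2, so they don't explain the fall on adjustment.

I'd read the result as it stands. Higher MCP-1 accompanies coronary calcium largely because both track age, sex and conventional risk factors. At 1.1 (0.8–1.5), there's no evidence of an independent association, although a modest one remains possible.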